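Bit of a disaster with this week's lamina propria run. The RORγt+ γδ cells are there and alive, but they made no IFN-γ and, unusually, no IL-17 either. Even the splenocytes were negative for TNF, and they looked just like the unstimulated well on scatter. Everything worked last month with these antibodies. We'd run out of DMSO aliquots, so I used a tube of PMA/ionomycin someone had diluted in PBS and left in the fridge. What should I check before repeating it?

The fridge tube is almost certainly the culprit. PMA and ionomycin are hydrophobic and lose activity when stored diluted in PBS, partly by sticking to plastic. TNF-negative splenocytes with unchanged scatter suggest that the cells were never activated.

Before using more gut tissue, I'd run a spleen-only test:

1. Get fresh DMSO stocks or a commercial cocktail, and dilute into medium just before use. Aim for 50 ng/ml PMA and 500 ng/ml to 1 µg/ml ionomycin.
2. Compare fresh stimulant, the fridge tube and no stimulant for four hours at 37°C, all with 5 µg/ml brefeldin A. Use complete medium without EDTA carryover, because ionomycin needs calcium.
3. Stain for TNF and IFN-γ. Strong T cell TNF with only the fresh reagents settles it, and you can go ahead.
4. Include parallel wells without brefeldin and stain for surface CD69. If CD69 rises but TNF stays absent in the brefeldin wells, check the brefeldin and that your antibodies were diluted in permeabilisation buffer. If neither rises, check the dilutions and medium, then borrow a working cocktail.

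Fresh reagents should restore IL-17, but small intestinal RORγt+ γδ cells make little IFN-γ with PMA/ionomycin alone. If you need that readout, prime with 40 ng/ml IL-23 for three hours before adding the stimulant and transport inhibitor.

This week's fixed cells can't be restimulated, but their subset frequencies and RORγt staining should still be useful. Freeze the new stocks as single-use DMSO aliquots at −20°C, protected from light, and keep a few in your own box.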